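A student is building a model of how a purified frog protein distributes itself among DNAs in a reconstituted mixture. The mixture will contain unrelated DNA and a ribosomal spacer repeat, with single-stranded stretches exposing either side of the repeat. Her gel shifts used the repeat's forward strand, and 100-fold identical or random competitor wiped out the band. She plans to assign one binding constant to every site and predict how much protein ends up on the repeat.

Question 1. Does the competition justify a single binding constant?

No. For limiting protein and saturating probe, the surviving fraction is approximately 1/(1 + x/r), where x is fold excess and r is how many times more weakly the competitor binds. Equal affinity leaves about 1%, and tenfold weaker affinity leaves about 9%. Both can look like an empty lane.

Question 2. Which missing value could change her prediction most?

She has no affinity for the reverse strand. It might bind far more tightly than her probe, in which case the model would badly underestimate occupancy of the repeat. Even a careful titration of random competitor would miss this.

Question 3. What should she do before running the model?

She should titrate protein against the forward strand, reverse strand, duplex and scrambles matched in length and composition, for example by surface plasmon resonance. Fitting equilibrium response to R = Rmax × P/(Kd + P), where P is protein concentration, gives each DNA's dissociation constant, Kd. These are apparent values, because repeats hold multiple sites. A shared constant is reasonable only if they prove similar.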